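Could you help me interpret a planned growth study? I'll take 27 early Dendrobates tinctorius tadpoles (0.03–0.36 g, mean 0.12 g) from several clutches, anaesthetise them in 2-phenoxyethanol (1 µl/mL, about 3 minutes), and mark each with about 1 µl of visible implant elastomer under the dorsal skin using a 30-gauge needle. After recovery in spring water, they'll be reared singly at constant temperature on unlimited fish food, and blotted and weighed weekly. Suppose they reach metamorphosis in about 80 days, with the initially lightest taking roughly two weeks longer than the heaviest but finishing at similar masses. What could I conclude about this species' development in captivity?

You could conclude that, under your rearing conditions, tadpoles metamorphose about 80 days after marking, with lighter starters reaching a similar final mass by growing for longer. That fits metamorphosis near a characteristic size. The lightest may simply be younger, so their extra fortnight needn't mean slower development.

Could marking have held the smallest back? A 1 µl tag weighs roughly 1 mg, about 3% of your lightest tadpole and under 1% of the average, and that share shrinks quickly with growth. Neither this inert load nor three minutes of anaesthesia is likely to cost two weeks in animals with unlimited food and no competitors. Needing a few more doublings in mass readily explains the delay.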